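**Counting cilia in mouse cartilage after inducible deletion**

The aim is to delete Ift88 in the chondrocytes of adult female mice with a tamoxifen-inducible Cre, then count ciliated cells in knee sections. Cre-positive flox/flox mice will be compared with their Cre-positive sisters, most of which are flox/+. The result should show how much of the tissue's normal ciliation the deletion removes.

**What to check:** This design assumes that one Ift88 copy maintains normal ciliation. That fails in the muscle stem cells of young male mice, where heterozygotes lie between wild type and knockout and shrink the apparent effect when used as controls. It doesn't follow that chondrocytes or females behave the same way, so test the assumption in your tissue.

**Procedure:** Collect knees from at least four tamoxifen-treated, Cre-positive littermates of each genotype: +/+, flox/+ and flox/flox. Intercross flox/+ mice if your current breeding gives no +/+. Stain with a ciliary marker that works in cartilage, image matching regions, and score blind. Calculate one ciliated percentage per mouse. Clear loss in flox/flox relative to +/+ confirms the deletion. Then estimate the gap between flox/+ and +/+, both for ciliation and for any functional outcome you intend to report.

**Decision:** Pool the two if they match closely on these measures while knockouts lose cilia. If heterozygotes are lower, or the estimate is too loose to tell, keep them separate and use only +/+ as controls.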